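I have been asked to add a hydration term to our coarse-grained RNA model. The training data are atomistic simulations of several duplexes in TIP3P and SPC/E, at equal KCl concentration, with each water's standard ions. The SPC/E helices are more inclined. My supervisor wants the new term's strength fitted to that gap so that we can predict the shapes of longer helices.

If I fit the whole gap, I will probably build ion binding into my hydration term. SPC/E's companion K⁺ contacts phosphates and the major groove more, despite the equal concentration. First I need each water rerun with the other's ions, keeping boxes and ion numbers unchanged. I will average the inclination difference between ion sets across both waters, subtract it from the original gap, and fit only the remainder. I will also check that cation counts within about 3.5 Å follow the ion set. If the swaps disagree beyond replicate noise, an independent hydration term won't suffice.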